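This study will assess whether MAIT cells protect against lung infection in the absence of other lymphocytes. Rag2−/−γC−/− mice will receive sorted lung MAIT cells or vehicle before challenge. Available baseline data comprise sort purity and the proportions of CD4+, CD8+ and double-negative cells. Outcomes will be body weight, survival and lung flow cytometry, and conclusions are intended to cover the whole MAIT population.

To prevent conventional T cell outgrowth, both groups will receive anti-CD4 and anti-CD8 (0.1 mg each, intraperitoneally) on days 2 and 6 only. Challenge will occur from day 14 onward.

All three MAIT subsets will be analysed. Treating the graft as double-negative would be mistaken, because this early course clears contaminants yet largely preserves the frequency and composition of the MAIT population that subsequently expands. As modest shifts have not been excluded, a pilot will compare MAIT counts and subset proportions between treated and untreated recipients.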